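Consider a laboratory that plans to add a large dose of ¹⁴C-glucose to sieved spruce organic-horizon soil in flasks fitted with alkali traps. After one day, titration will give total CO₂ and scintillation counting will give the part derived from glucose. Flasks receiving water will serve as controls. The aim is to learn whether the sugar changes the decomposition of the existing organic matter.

Total minus glucose-derived CO₂ gives native carbon respired, which contains no information on nitrogen release. Here a large pulse lowers that respiration while multiplying gross nitrogen mineralisation severalfold, with nitrogen mining the most plausible cause. A second balance is needed.

Label the ammonium pool M with ¹⁵N at atom% excess E. Mineralisation, m, adds unlabelled nitrogen, while consumption, c, removes both isotopes proportionally. Hence dM/dt = m − c and dE/dt = −mE/M. With constant rates and no label returning, integration gives:

m = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Obtain M and E from KCl extracts of parallel flasks at 0, 4 and 24 hours. Use triplicates of water, a realistic dose and the large dose, with equal tracer and moisture, and confirm that ammonium remains measurable.

If both fluxes shift the same way relative to controls, report that they agree on the direction. If they diverge, report carbon and nitrogen priming separately, and measure biomass nitrogen and protein depolymerisation before calling decomposition slower or faster.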